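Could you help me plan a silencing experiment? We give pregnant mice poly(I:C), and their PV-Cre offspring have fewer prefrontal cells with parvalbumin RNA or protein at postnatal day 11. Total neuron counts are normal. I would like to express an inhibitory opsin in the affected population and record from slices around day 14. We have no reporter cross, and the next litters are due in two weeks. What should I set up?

Most people would start breeding in a Cre-dependent opsin allele, assuming that a virus cannot work once parvalbumin disappears. That costs months you may not need to spend, because recently silenced neurons can still contain enough Cre for recombination.

Use your first pups to check. On day 11, stain exposed and control tissue for Cre plus parvalbumin protein, and adjacent sections for Cre plus the RNA. Work out what proportion of each animal's Cre-positive cells lack the marker. Controls should have few. A larger proportion after exposure, without a drop in Cre-positive numbers, means your cells are within reach.

If so, inject a Cre-dependent herpes simplex opsin vector at that age. It expresses within about three days, while AAV would peak too late. Include labeled cells whether or not they stain for parvalbumin, and inject Cre-negative littermates to measure leak. Expect the opsin in unaffected parvalbumin neurons too.

Nobody knows how long Cre lasts here, so restain if your schedule shifts. If it has gone, inject earlier or make the cross.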